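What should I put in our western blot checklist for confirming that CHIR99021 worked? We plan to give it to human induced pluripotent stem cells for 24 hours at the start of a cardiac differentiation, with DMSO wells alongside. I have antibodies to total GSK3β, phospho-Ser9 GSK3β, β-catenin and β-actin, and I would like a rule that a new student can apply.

Try raised β-catenin as the rule, and require neither equal nor reduced GSK3β. In embryonic goose skin, this drug lowers the total GSK3β signal for days before it recovers or overshoots. A fall isn't established in cultured mammalian cells or at 24 hours, so first blot your own treated and DMSO replicates, normalizing each protein separately to β-actin. Report both GSK3β bands without grading on them, since a falling total alone raises the phospho/total ratio. If β-catenin rises beyond the spread of the DMSO wells, put that in the checklist.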